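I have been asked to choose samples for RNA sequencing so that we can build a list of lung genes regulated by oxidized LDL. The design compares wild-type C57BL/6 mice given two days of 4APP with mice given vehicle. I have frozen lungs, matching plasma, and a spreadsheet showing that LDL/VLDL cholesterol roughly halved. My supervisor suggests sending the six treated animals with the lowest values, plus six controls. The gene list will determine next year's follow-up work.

The gene list only makes sense if the groups differ in oxidized LDL (oxLDL), and the spreadsheet cannot tell me that. As fractions of vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. With 4APP, the first term can halve while the second almost doubles. I could end up sequencing equally exposed lungs, missing the real targets and attributing other drug effects to oxLDL. I will hold the shipment and work through the following.

1. I will check that the plasma received EDTA and antioxidants immediately. If it did not, I need a fresh pilot. Cholesterol will serve only as evidence of drug action.

2. I will run immunoassays for apoB and for oxidized phospholipids, using E06, on identical plasma volumes with native and oxidized LDL standards.

3. I will release the lungs only if oxLDL per mL is lower in the treated group, by a margin fixed from assay precision and vehicle variability. This is the decision that matters most. I will record E06/apoB separately, since it can climb while the total stays flat.

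4. To corroborate the antibody result, I will isolate LDL by gel filtration, pooling within groups if needed. I will measure lipid hydroperoxides at matched protein concentrations and put the result into the formula.

5. If exposure is unchanged, I will propose adding Nox2-deficient mice, whose oxLDL is reduced but detectable. Losing that oxidase has its own effects, so each genotype needs its own drug-versus-vehicle contrast.

6. Before calling any gene oxLDL-dependent, I will add back oxidized or native LDL at equal apoB. Only the oxidized preparation should restore its expression. Each native batch needs testing, because preparation and storage can oxidize it.

The basis for expecting this offset is small, and its mechanism is unknown. Testing our plasma will show whether it applies here before we spend the sequencing budget.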